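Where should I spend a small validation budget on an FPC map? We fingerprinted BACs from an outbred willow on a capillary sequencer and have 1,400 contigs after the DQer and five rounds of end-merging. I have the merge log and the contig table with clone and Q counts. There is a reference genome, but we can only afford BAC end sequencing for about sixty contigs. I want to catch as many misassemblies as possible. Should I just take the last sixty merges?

False joins supported by many shared bands survive the DQer, and their Q clones remain in the contig. Such joins, possibly caused by repeats or duplications, form during the stringent first build, so your merge log won't list them.

Use the contig table instead. Compute Q count divided by clone count and spend most of your budget on contigs above roughly 20%, skipping tiny ones with a single Q. Save some places for late merges and randomly drawn low-Q contigs. Labs have had mixed results with this ranking, so compare your hit rates and move the threshold if needed.

Sequence ends along each chosen contig, mask repeats and align. Trust only clones whose ends place uniquely, in consistent orientation, no more than about two mean insert lengths apart. Two chromosomes with at least two clones apiece mean a chimera. Watch also for widely separated clusters on one chromosome. If just one clone strays, drop it and keep the contig.

Let those placements decide where to split. Don't be reassured if a contig survives 1e-60, because most of these chimeras will.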